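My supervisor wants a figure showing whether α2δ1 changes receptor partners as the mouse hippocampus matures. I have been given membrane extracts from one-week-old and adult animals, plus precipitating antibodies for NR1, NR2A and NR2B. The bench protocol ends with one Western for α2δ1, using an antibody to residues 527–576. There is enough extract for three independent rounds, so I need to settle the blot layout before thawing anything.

What would an empty lane mean? It could mean no association, or it could contain a form of α2δ1 that this internal antibody recognizes poorly. A bright input cannot settle that, because it mixes all the forms. I could end up drawing a partner switch that never happened. The evidence for such blind spots is limited, and glycosylation is only a suspected cause, but I can check directly.

My layout therefore needs three membranes per round, sharing each reduced eluate equally. One gets anti-α2 N terminus, one gets anti-δ1, and one gets the internal antibody as a supplement. Each carries input and control IgG precipitate for both ages. Since δ1 is only about 17 kDa without sugars, I'll use gradient gels and 0.2 µm PVDF.

At each age, I'll score association from repeatable N-terminal and δ1 signals above IgG. I'll write "no detectable association" only if the bait came down well and every probe is negative. An NR2 positive beside an NR1 negative should send me back to the blots, because assembled receptors contain NR1.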